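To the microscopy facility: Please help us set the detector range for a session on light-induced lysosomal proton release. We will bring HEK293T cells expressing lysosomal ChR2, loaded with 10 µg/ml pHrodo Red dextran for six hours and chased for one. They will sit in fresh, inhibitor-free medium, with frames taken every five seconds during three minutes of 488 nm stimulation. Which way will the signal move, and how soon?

Reply: Two transport routes will be operating in one membrane, and you are controlling only the passive one. Such routes are coupled through voltage. As a channel lets cations out, a pump pushing protons in meets less resistance, and its response can dominate the measurement.

Your passive route is ChR2, and the active one is V-ATPase. The voltage explanation is plausible but unproven, while the direction in this cell line is known. Expect the lumen to acidify and pHrodo to brighten over roughly 70–150 seconds. If you set the baseline near the top of the detector range in anticipation of a fall, you would clip the response and might conclude that the opsin does nothing.

ChR2's proton permeability gives a rise in pH only when V-ATPase is blocked, for example with bafilomycin A1. For the cells you describe, we will leave headroom for brightening and plot background-subtracted F/F0. If you need lysosomes to lose acidity in inhibitor-free medium, bring cells coexpressing the mCherry-tagged lysosomal chloride pump NpHR3.0 and lysosomal pHluorin. We will stimulate those at 594 nm and image with dim 488 nm light, expecting pHluorin to brighten over one to three minutes. Include a dish with only the tag and reporter, so that we can choose a power at which it stays flat.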